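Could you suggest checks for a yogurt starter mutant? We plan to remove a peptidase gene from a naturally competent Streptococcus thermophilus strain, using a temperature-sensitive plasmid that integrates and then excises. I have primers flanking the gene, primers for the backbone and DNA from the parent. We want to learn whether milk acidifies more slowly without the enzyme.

Add a test for the peptidase gene itself. Your primers examine its usual location and the backbone, so a copy elsewhere could escape both. If expressed, that copy could make the enzyme seem irrelevant to acidification.

Clones can retain such copies after integration and excision in naturally competent Bacillus subtilis. That rests on a passing observation, with no known cause or frequency, so in your starter it is only a risk, though a cheap one to check.

Purify your colonies and run both planned PCRs. Then try a pair of primers lying wholly within the deleted sequence, avoiding stretches shared with related peptidase genes. The parent should amplify and water should not. Amplify an unrelated locus from each candidate to show that its DNA works.

Restreak any gene-positive candidate and test fresh DNA, discarding it if the band persists. If all remain positive, sequence the product and then the genome. Start the milk assays only with clones that have the right junction, no backbone and no internal product.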